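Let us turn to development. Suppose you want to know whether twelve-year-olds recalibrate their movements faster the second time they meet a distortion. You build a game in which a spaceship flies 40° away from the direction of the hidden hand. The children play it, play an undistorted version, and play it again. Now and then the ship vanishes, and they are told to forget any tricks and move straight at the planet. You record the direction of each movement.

What does a child bring to the second game? She brings the trick, and uses it almost immediately. If she occasionally forgets to abandon it when the ship vanishes, your measurement includes some of it. The change you measure is the real implicit change plus the leaked fraction times the change in aiming. Leak 15% of an additional 20°, and you gain 3° without any better recalibration. Identical test schedules cannot cancel that, because the aiming differs.

So build a game with no switching. First, choose your measure. You can have her state her aim before every reach in both games and subtract it from hand angle. More cleanly, you can fix the ship's path 15° off the planet, explain that she cannot steer it, and have her reach straight at the planet for 80–100 cycles of four targets. We call that a clamp. Pilot it to see whether children follow the instruction.

Second, close each game with about ten cycles of direct reaches without the ship. Keep the preceding pause equal, because a minute costs roughly a quarter of the adaptation.

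Third, wash out thoroughly. After a rotation, give at least as many normal cycles as training cycles. After a clamp, reverse it until median hand angle holds within 5° of the planet for six cycles, then give thirty or more normal cycles. Look for rebound after one-minute rests.

Fourth, give other children equal normal practice before their first distortion. Washout feedback itself weakens later adaptation by a few degrees, so you need them to interpret a decline.

Finally, preselect early and late windows, test in both directions, and compare whole curves by cluster permutation. Under the clamp, look for stable reaction times, aftereffects near late-learning levels, and no reported re-aiming. Early differences are the least certain, so they will take more children to establish.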